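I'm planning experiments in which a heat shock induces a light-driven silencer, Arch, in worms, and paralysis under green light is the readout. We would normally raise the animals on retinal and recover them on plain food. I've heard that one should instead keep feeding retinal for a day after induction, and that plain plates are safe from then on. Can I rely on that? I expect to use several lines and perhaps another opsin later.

Raising worms on retinal and recovering them on plain food assumes that the earlier feeding will supply protein made later. It doesn't. Withdraw retinal at induction or 3 hours afterwards and there is no paralysis over the following two days. The worms still express Arch, so a GFP tag will give you no warning.

Continued feeding is a dependable remedy, with about 90% stopping by 12 hours. The move to plain plates is a narrower promise. A tagged line moved at 24 hours still responds a day later, perhaps because Arch holds on to retinal once it has bound it. Another line, opsin, promoter, stage or dose might need different timing.

I would work as follows.

1. Seed plates with bacteria containing 500 µM retinal, and use them for both rearing and recovery.
2. Test 12–24 hours after heat shock. Slow onset is common to heat-shock Arch lines, tagged or not. Expect nothing at 3 hours and only about half responding at 9 hours. The response declines over the second and third days.
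3. Where plain plates are necessary, plan the move for 24 hours and the assay within the next day. Don't assume that a move between 3 and 24 hours will do.
4. For each new line or opsin, divide one induced batch among continuous retinal, no retinal and your intended schedule, about 15 animals apiece. Score them at your real assay time, no earlier than 12 hours for Arch.
5. If your schedule falls short, first try 3 hours of retinal and retest. Arch can be activated after it is made: in that tagged line, worms raised and induced without retinal mostly respond after 3 hours of feeding begun at 24 hours.

Keep each of your lines on retinal until the assay, and switch a line to plain plates only once that schedule has matched continuous feeding.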